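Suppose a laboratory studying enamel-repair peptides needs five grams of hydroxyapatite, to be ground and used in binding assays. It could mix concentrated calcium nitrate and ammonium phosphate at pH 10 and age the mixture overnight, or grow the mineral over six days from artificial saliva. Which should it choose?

The first route drives a reaction hard, which can divert material into unwanted forms. Excess diamine linker, for example, can make a polymer soften at a lower temperature, probably by forming rings instead of bridges. Likewise, strongly supersaturated buffer can cover enamel with disordered mineral and conceal a good template, probably by precipitating spontaneously.

That loss matters only when crystals must grow in order from a surface. This product will be ground, and spontaneous precipitation is the textbook way to make it. Saliva would supply very little.

Use the concentrated route, with a calcium-to-phosphorus ratio of 1.67. Hold the pH while stirring, then age, wash, dry and grind the solid, and confirm the phase by diffraction as usual.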